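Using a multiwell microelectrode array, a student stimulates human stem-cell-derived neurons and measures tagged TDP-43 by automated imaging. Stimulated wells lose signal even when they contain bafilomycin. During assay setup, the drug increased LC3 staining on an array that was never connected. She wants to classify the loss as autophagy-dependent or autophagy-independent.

**1. Why is the setup array insufficient?**

Stimulation can largely erase bafilomycin's marker buildup, and an unconnected array cannot show this.

**2. What should she run?**

She should compare idle vehicle wells, idle drug wells, and stimulated drug wells, leaving the drug in. She should measure loading-normalized LC3-II in lysates taken at the final pulse, before it can reaccumulate.

**3. When is "autophagy-independent" justified?**

It is justified only if the drug-induced rise persists under stimulation while TDP-43 falls. Evidence of interference is scant, so this comparison must settle the matter for her arrays.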